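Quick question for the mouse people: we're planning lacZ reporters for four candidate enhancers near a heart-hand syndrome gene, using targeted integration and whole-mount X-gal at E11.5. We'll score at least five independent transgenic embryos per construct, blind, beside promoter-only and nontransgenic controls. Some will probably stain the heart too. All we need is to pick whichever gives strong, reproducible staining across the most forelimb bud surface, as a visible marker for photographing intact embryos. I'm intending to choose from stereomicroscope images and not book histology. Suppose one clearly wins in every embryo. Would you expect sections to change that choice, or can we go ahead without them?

An E11.5 embryo is dissected, fixed briefly, rinsed and left in X-gal. The substrate reaches the outside first, and the forelimb bud, a small projecting paddle, is bathed on both faces. Cells expressing lacZ deposit an insoluble blue product where they sit. Light then passes through the thin overlying tissue to the stereomicroscope, just as it will when the chosen reporter is used for photographs.

Limited penetration could leave deep tissue understained, but it is a minor concern in a limb bud of this age, and expression that stays invisible in a whole mount adds nothing to a visible marker. Surface views can also confuse ectodermal staining with staining in the mesenchyme beneath. Sections would resolve that, and might show that a thin ectodermal signal occupies less volume than a rival's compact mesenchymal domain. However, the stated criterion is visible coverage, so either layer serves and the ranking would stand.

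The heart lies close to the forelimb, which raises the possibility of blue showing through from behind. Yet the bud projects from the flank, and the two separate readily as the embryo is turned in the dish during ordinary scoring. Cardiac staining is unlikely to imitate broad staining that follows the limb's outline, and limb specificity is not required.

The remaining ways to pick a false winner are already addressed. Targeted integration limits position effects, promoter-only embryos reveal background from the vector and locus, and nontransgenic embryos reveal endogenous activity. Blind scoring of at least five independent embryos makes it unlikely that a consistent lead comes from observer preference or one fortunate fixation.

Histology would matter for a claim about which cells use the enhancer or how it contributes to the syndrome, but this choice depends on neither. With one construct clearly ahead in every embryo, sections would not be expected to change it. Go ahead from the stereomicroscope images.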